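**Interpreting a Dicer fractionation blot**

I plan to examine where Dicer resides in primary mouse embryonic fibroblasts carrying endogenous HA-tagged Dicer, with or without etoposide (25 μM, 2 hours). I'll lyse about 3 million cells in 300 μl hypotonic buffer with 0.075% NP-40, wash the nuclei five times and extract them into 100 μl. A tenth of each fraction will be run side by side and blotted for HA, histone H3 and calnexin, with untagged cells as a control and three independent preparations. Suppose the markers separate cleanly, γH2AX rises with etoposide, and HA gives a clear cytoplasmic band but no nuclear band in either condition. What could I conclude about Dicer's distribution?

Loading a tenth of each fraction gives you about 300,000 cell equivalents per lane, so the different volumes don't distort the comparison. The bands should reflect each fraction's share of the recovered Dicer. That also means a small nuclear pool gives a proportionately small band. If 5% were nuclear, its band would be about twenty times weaker than the cytoplasmic one, and an endogenous protein of over 200 kDa can easily be clear at one level and invisible at the other. Even a doubling after etoposide could stay below detection.

The other issue is what the nuclei retain. Soluble proteins can escape during detergent lysis and five washes, ending up in the cytoplasmic fraction or the discarded buffer. Histone H3 stays bound to chromatin even in leaky nuclei, and calnexin reports removal of endoplasmic reticulum, so clean markers don't exclude this. Given Dicer's size and the mild detergent, I doubt you would lose a predominantly nuclear population, but losing much of a small, loosely held one is plausible. The γH2AX rise confirms damage signalling without addressing either limit.

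You could conclude that the recovered Dicer is predominantly cytoplasmic in both conditions, with no sign of wholesale relocation after two hours of etoposide. You could not conclude that Dicer is exclusively cytoplasmic, or that damage recruits none to the nucleus.

To put a bound on the nuclear share, run a cytoplasmic dilution series down to about 1% beside the nuclear lane. Then load five to ten times more nuclear cell equivalents, or immunoprecipitate HA from the nuclear extract, treating the untagged cells identically. Blot the washes and add a soluble nucleoplasmic marker to check retention, plus tubulin to check for cytosolic carryover at the higher loading.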